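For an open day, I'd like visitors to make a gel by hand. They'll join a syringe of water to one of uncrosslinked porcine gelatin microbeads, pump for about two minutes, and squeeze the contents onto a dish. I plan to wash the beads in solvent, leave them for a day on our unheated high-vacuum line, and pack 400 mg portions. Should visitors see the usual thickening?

Your demonstration leaves almost no time for a dry ingredient to take up water. Whenever that is so, earlier processing matters, since powders that look identical can differ greatly in how soon they wet, and everything that depends on wetting is held up too.

The vacuum line is the relevant processing here. Even without heat, it makes these beads absorb water several times more slowly, and they stiffen later, probably because the first strokes come before they are sticky. Expect a runnier product, and visitors who decide that pumping does little.

Dry the beads in ventilated air instead, thinly spread at atmospheric pressure for 24 hours, at 25 °C and about 25% relative humidity. Check for steady mass, and that a 20 µL droplet soaks in within about a second. If you must use the line, add the water an hour before handing out the syringes.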